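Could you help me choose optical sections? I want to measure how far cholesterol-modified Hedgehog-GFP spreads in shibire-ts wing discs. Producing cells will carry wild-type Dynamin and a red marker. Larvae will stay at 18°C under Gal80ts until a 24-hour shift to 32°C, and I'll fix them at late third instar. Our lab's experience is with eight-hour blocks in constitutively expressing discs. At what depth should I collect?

Most people would ask whether the block disrupts the producing cells themselves, but your wild-type Dynamin covers that.

I'd think harder about carrying experience from a system at steady state over to one that is just starting up. Interrupt turnover in the first and you see the fate of everything it had accumulated, together with recent production. In the second you see recent production alone. The two needn't collect in the same place.

Your lab's usual discs have a gradient before Dynamin stops, whereas these will build theirs afterwards. Habit would send you to the basal surface, where you would miss much of the signal. With so few particles, you could easily overlook the rare distant ones and decide that Hedgehog barely spreads without endocytosis.

Basal membrane accumulation is what blocked discs show after constitutive expression, perhaps because old protein shifts there or because the total dose is higher. When expression begins with the block, that accumulation is absent, even at 24 hours. Expect puncta that favour the apical side, with some lying basolaterally.

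Since they occur at several levels, collect every depth from the lumen to the basal surface, about 0.5 µm apart. Set intensity and volume thresholds on uninduced discs, and measure each surviving particle's shortest distance to the red source in three dimensions. Compare per-disc medians and 90th percentiles with those of unblocked discs induced for the same time. Keep your constitutive line as a control, and if the induced discs share its continuous basal labelling, check for leaky expression at 18°C.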